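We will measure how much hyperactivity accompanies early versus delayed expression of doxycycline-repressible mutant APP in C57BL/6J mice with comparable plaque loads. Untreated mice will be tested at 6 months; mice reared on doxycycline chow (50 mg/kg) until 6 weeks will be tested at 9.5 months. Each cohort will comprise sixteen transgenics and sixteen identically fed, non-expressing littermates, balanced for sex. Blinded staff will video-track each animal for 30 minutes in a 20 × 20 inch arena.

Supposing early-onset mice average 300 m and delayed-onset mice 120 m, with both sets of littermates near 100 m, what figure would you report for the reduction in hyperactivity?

Let's first decide what counts as hyperactivity. A normal mouse covers about 100 m here, so we want the distance beyond that. Early-onset mice have an excess of 300 minus 100, or 200 m, and delayed-onset mice have an excess of 120 minus 100, or 20 m. Comparing the raw totals would give a 60% fall, but that includes ordinary walking that we never expected to remove.

Now, our cohorts differ in both age and diet, so could either make the delayed group quieter? Each has its own identically fed littermates, and both sets sit near 100 m, which leaves little room for a general effect of age or early doxycycline. We would need an ageing effect specific to transgenics that erased most of a threefold elevation in three and a half months. We haven't strictly excluded that, but it is a lot to ask of mice that are still expressing APP and are not yet old.

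We might also wonder whether doxycycline lingers, leaving the delayed mice with too little APP exposure. They have had about eight months off a modest dose, however, compared with six months of postnatal expression in the early group. Even several weeks of slow recovery would fit within that margin, and the comparable plaque loads show that expression resumed substantially. The age difference is what lets us make the comparison at matched pathology.

So we take (200 − 20)/200 and report a roughly 90% reduction in hyperactivity, defined as excess distance over matched littermates, at comparable plaque load. Alongside it we give the underlying figures: activity falls from 3.0 to 1.2 times control. Whether the remaining 20 m differs from zero will depend on the spread among animals.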